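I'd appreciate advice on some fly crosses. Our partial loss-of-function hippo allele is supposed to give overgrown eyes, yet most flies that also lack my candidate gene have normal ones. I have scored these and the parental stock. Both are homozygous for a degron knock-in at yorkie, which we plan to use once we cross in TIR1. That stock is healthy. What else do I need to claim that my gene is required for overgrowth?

Make two genotypes before anything else: the hippo mutant with tagged Yorkie, and the double mutant with untagged Yorkie. They separate your gene's contribution from the knock-in's.

A degron needs neither auxin nor TIR1 to reduce abundance, and the drop can be around tenfold. Reduced Yorkie might build a normal eye yet fail to drive overgrowth. Neither a healthy stock nor the tag's presence in every fly rules that out. The size of the drop is known from a single protein, so measure yours by probing equally staged tagged and untagged eye discs with anti-Yorkie.

Next, fill in the wild type, both singles and the double in each background, using independent crosses. Within each, subtract the proportion of normal eyes in hippo mutants from that in double mutants.

Rescue in untagged flies supports your claim. Normal eyes in tagged hippo mutants identify the knock-in as a suppressor, and rescue requiring both changes is a joint effect. If protein and phenotypes are indifferent to the tag, carry on as planned.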